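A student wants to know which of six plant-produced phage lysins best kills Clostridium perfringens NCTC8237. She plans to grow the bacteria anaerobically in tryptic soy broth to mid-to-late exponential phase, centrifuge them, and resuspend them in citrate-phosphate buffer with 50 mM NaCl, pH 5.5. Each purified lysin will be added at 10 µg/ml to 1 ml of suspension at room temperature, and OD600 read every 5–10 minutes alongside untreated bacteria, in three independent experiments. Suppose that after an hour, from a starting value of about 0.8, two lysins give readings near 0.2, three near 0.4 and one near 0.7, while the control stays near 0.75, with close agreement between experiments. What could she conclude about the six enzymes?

C. perfringens is an anaerobe, so handling it in air and nutrient-free buffer might cause lysis by itself. However, it is fairly aerotolerant, and the identically handled control lost only about 6% of its turbidity, far too little to explain falls of 50–75%.

She can therefore rank the enzymes in three tiers. Two are strongly lytic (about a 75% fall), three are intermediate (about 50%), and one has little or no activity (about 12%). Because lysins kill by breaking the wall, the top two are her best candidates against this strain at 10 µg/ml in this buffer. Viable counts would quantify their killing and might separate the pair.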